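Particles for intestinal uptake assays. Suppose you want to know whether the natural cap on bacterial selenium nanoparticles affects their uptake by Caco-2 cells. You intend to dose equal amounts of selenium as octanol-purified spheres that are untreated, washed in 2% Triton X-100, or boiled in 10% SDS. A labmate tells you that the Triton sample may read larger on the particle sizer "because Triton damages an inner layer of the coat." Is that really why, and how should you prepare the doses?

That explanation is only a possibility. Another is that repeated pelleting clumps particles unless residual SDS protects them, in which case dropping Triton might not help. What is known is that Triton removes less cap than boiling SDS but can aggregate particles more. Clumps settle onto cells differently from single spheres, so an apparent effect of the cap on uptake could be an effect of size.

1. Split one batch four ways: untreated, water-only, 2% Triton (27°C, 20 minutes) and 10% SDS (100°C, 30 minutes). The water-only arm separates handling from detergent treatment.
2. Spin the three washed arms at 16,000 g for 20 minutes and rinse twice in water, resuspending them identically. This separates the particles from released material.
3. Record diameter, polydispersity and zeta potential in water for every arm. This step matters most, as labs get different results. Even with a single strain, SDS may leave diameter essentially unchanged or raise it stepwise with cap loss, by about half after a full boil, and nobody knows why.
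4. Inspect several fields by electron microscopy, because one field of single particles can miss clusters elsewhere.
5. Measure the cap separately, using 0.3–0.6 mg of particles per sample, to learn what each wash removed. Read carbohydrate by phenol-sulfuric acid at 490 nm, adding chemically made selenium particles to the standards to match the background. Read protein at 595 nm against albumin, using Coomassie eluted from methanol-rinsed, stained and destained paper spots. Read lipid in a 2:1 chloroform:methanol extract by sulfo-phospho-vanillin at 540 nm against oleic acid, which misses saturated fatty acids. Express each per milligram of dry particles.
6. If the water-only arm grows, try adjusting the spin and resuspension first. If a detergent worsens the step 3 readings further, adjust or omit it, and measure again.
7. Dose the cells with preparations that differ in measured cap but are similarly dispersed. Report any arm that stays aggregated as a combined change in cap and size.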